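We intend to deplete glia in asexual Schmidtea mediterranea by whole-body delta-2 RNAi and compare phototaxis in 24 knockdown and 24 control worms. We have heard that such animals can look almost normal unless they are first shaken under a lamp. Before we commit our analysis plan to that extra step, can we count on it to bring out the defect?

Yes. Worms depleted of glia by this knockdown trail controls only slightly at rest, but after the full challenge they are late to the dark side or never get there. Controls are unaffected.

**Measurements.** We will verify glial depletion and record baseline positions each minute for five minutes, starting from the center of a covered gradient. Both groups will then spend 20 minutes on an orbital shaker at 75 rpm, 25 centimeters beneath an LED, with the water checked for warming. The second assay will follow a short, fixed transfer interval. Additional worms will be retested without stimulation to measure any effect of repetition.

**Primary comparison.** We will estimate (knockdown after − knockdown before) − (control after − control before) for mean position. Animals that never arrive will stay in the analysis, and speed and heading will help distinguish weak crawling from poor steering.

**Interpretation.** Missing glia will be our leading explanation for a deficit, with room for a contribution from delta-2 knockdown in other tissues. We will adopt the difference in change as the primary outcome and keep the entire challenge.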